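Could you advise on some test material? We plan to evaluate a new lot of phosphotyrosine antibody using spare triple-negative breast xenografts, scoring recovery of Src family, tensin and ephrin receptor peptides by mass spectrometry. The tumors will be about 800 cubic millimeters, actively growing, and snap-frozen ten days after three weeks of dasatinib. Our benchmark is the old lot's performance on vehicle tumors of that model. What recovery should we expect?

You would be treating material as normal because time has passed since a long exposure. Even when a compound leaves the blood within hours, tissue that has met it repeatedly may stay altered, and any remaining difference gets blamed on whatever you meant to test.

In your comparison, antibody lot changes together with treatment history, and the peptides you score come from dasatinib's targets and a downstream substrate. Expect lower signals than your benchmark even if the lots are identical. You could end up rejecting a good antibody.

Several weeks of dasatinib can leave Src family kinases, their substrates and ephrin receptors less phosphorylated one to three weeks later. Active growth is no assurance of recovery, since regrowing tumors can carry the same pattern. Its cause is unsettled, and there is too little evidence for me to give you a correction factor.

Make one pooled digest from promptly frozen vehicle tumors, split it equally, and run the old and new lots side by side. If you can only get the treated tumors, split one digest of those between both lots, accept that some sites may be faint, and drop the historical benchmark.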